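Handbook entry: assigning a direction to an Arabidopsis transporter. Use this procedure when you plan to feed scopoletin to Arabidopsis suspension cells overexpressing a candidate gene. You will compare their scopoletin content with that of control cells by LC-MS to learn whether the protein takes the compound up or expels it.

1. Compare fed and unfed cells for conjugates (+162.053 Da per hexose). This check matters because, in fraxetin-fed tobacco cells, the exporter NtPDR3 can raise the free compound while glycosides fall about fivefold, mimicking import.
2. Total the moles of parent and any conjugates in cells (C) and medium (M), so that stored material counts.
3. Compare (C + M)/amount added between lines, since unequal losses imitate transport.
4. Calculate C/(C + M). If it falls and the medium gains compound, record likely export and seek independent confirmation, because reduced conjugation also lowers it.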